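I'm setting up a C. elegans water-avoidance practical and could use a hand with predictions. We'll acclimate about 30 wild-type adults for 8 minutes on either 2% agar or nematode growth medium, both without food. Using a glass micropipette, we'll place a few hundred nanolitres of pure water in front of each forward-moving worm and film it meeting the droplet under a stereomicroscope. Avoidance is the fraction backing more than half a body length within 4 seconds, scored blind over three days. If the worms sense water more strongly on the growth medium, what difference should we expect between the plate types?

Expect a higher fraction of worms to back away from the droplet on nematode growth medium than on plain 2% agar. On growth medium, more should reverse by over half a body length within the 4 seconds, while on agar more should carry on, pause or back up too little to score. The size of the gap can't be predicted from the information given.

Your score is a fairly direct readout of the strength of an aversive stimulus, since a stronger signal makes a prompt, sustained reversal more likely. The direction also makes physical sense. Growth medium contains roughly 50 mM NaCl plus phosphate and other solutes, so entering pure water is a much larger drop in salt and osmolarity than it is for a worm acclimated to plain agar.

Meeting a droplet could cause some reversals through touch. However, the drop is placed ahead of the worm, and the pipette, volume and approach are the same on two gels of similar firmness. Any mechanical reversals should therefore add a similar background to both groups, as spontaneous reversals will. To explain the gap, they would have to be substantially more frequent on growth medium, and nothing in this setup suggests that.

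Test each worm once, alternate plate types within each session, and plot the two avoidance fractions side by side for each of the three days. Growth medium should come out higher, with some day-to-day scatter.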